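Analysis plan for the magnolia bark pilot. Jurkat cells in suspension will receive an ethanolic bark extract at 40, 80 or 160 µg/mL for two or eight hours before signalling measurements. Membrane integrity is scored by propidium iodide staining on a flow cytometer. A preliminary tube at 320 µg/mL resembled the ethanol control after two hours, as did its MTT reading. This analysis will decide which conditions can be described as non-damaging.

Declaring all three doses harmless from the preliminary tube could send permeabilised cells into the signalling experiment. Hydrophobic constituents can precipitate when concentrated extract meets medium, so damage may peak four to eight times below an apparently harmless dose. Changing the detector does not alter that exposure, and MTT can stay high shortly after membranes fail.

We will therefore test seven twofold concentrations from 5 to 320 µg/mL together, at both times. Dilutions will be made in ethanol and added to medium in equal volumes. With debris and extract particles gated out, damage will be calculated from the percentage of stained cells as 100 × (treated − vehicle) / (permeabilised control − vehicle).

Cell-free mixtures will be read for absorbance before and after a brief, slow spin. If 100 × (before − after) / before rises with dose, we will report precipitation.

At each time, only tested doses below the first to exceed 10% damage will qualify, regardless of later recovery. If the lowest fails, we will dilute further. Evidence for such reversals is narrow, so this series must establish our extract's behaviour.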